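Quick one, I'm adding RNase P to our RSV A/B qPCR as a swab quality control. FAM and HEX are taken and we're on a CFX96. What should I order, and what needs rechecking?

Order the published CDC human RNase P primers and probe, with the probe labelled Cy5 and a matching dark quencher such as Iowa Black RQ. Cy5 is well separated from FAM and HEX and is factory calibrated on the CFX96. Start at 200 nM per primer and 100 nM probe so abundant human template doesn't outcompete weak RSV.

Compare duplex and triplex on RSV A and B dilutions in negative swab extract, looking for 90 to 110% efficiency and shifts under about one cycle. Confirm detection limits with 20 replicates, and lower the RNase P primers if sensitivity slips. Select all-channel scanning, and run single-target and no-template controls for bleed-through and contamination.

Set your adequacy cutoff from your own swabs. The assay also detects DNA, so it won't verify reverse transcription.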